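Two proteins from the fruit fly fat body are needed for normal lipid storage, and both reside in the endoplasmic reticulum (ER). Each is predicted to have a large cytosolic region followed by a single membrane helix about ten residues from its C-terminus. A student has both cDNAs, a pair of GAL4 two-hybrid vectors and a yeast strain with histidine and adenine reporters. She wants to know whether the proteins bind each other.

Proteins of this shape are called tail-anchored, and they should be tested whole. Nuclear reporters seem to call for soluble fragments, but the anchor region may supply the binding surface or align the partners. Removing it can erase a selective signal that the intact proteins would give.

Clone each coding sequence through its native stop codon, with the GAL4 domain at the N-terminus, as both bait and prey. These are the primary constructs. Alongside them, build four that end just before the helix. In each orientation, test the intact pair, both single truncations and the double truncation on histidine and adenine selection. Include empty vectors and an unrelated tail-anchored ER protein, since soluble controls cannot expose sticky helices.

Growth confined to the intact pair shows a requirement for the anchor region, provided that the controls are negative and the truncations are expressed. Growth of the double truncation shows that the cytosolic regions suffice. Support for this approach comes mainly from one plant protein family, so confirm positives in fly cells by co-localization and reciprocal co-immunoprecipitation.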